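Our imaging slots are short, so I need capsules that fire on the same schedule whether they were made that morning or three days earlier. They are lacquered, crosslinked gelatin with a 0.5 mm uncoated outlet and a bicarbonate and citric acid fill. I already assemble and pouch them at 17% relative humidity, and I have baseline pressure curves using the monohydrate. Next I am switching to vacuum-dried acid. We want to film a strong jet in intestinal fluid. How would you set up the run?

Dried acid suits your timing requirement, but protect the outlet before you switch. The water you remove normally helps produce gas. Without it, bare gelatin soaks for longer and seems to lose strength, leaving perhaps less than half your present burst pressure.

Keep your humidity and pouches, and dry the acid under vacuum for three nights at 55 °C. Use a more water-permeable polyurethane in place of lacquer beside the powder. Then apply the essential layer, an enteric polymer that dissolves above pH 5.5, dipping body and outlet three times at 7% in ethanol. Expect this covering to raise pressure twofold or more, whereas polyurethane alone will not help. Store the pouches at room temperature with no desiccant.

Before filming, give each capsule 30 minutes in simulated gastric fluid so that gas accumulates behind a protected outlet, then move it to intestinal fluid. Avoid delays, as shells can rupture after roughly an hour in acid.

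This has had little testing, so confirm timing and absolute pressure on at least five fresh and five stored capsules before booking.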